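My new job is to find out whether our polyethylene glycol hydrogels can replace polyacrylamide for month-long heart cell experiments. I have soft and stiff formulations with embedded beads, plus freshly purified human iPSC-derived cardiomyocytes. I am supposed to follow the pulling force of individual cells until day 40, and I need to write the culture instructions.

I could wrongly condemn this material by feeding glucose out of habit. That produces large, strong cells on day 20, followed by declining force and earlier death, particularly where the gel is stiff.

Instead, I will leave them in their selection medium, glucose-free RPMI 1640 with 4 mM sodium DL-lactate, glutamine and insulin-supplemented B27. They need no recovery meal, just this at replating and every two days until day 40. Reports from other labs are mixed and my polymer is different, so I will keep glucose controls on both formulations to the end.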